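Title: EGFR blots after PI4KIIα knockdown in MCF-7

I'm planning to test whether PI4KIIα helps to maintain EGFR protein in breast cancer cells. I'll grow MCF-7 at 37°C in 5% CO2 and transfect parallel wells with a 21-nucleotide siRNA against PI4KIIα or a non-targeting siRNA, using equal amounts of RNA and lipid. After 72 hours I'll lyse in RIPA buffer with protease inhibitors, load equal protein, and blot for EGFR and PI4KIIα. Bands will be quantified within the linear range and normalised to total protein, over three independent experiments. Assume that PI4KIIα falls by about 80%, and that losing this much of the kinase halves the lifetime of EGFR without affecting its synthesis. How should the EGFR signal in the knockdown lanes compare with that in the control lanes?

I start from the balance between synthesis and removal: with synthesis unchanged, halving the lifetime halves the steady-state amount. The 80% knockdown is already built into that assumption, so I don't scale by it again.

Will the cells get there by 72 hours? If knockdown takes a day or two and the shortened half-life is roughly 5–12 hours, they should be most of the way there. Growth also dilutes EGFR in both conditions, and that component doesn't double with degradation. With a rough doubling time of 35 hours and a control half-life of 10–24 hours, I get a ratio of about 0.55–0.65, which is a modest softening.

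I also wonder whether background would fail to cancel, since MCF-7 cells express little EGFR. An unsubtracted floor would pull the ratio towards one, but it should be small if the bands are in the linear range and background-corrected. Transfection stress is matched by the control siRNA, and total-protein normalisation handles differences in cell yield.

I expect the knockdown lanes to show about half the control EGFR signal, probably around 50–65%, alongside a PI4KIIα band at about 20% of control.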